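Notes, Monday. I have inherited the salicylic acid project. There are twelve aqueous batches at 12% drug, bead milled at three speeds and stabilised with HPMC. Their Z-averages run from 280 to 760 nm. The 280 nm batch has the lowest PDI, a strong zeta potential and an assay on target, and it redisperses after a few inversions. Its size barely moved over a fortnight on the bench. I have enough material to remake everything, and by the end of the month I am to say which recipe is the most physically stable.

I cannot rank these until I have looked at them under a microscope. Salicylic acid is appreciably soluble in water, so it can leave fine particles and grow onto larger crystals. A few needles could settle or miss the diluted aliquot while light scattering keeps reporting the surviving nanoparticles. Zeta potential and redispersion speak to aggregation and caking, and assay counts drug of any crystal size.

The favourite may even be the most exposed. Solubility follows S/S₀ = exp(2γV/rRT), with S₀ the bulk solubility, γ the interfacial energy, V the molar volume and r the radius. Finer particles dissolve more readily, and warmth speeds the transfer.

My plan is as follows.

1. I will remake the batches and examine each fresh, redispersed and undiluted at 200× and 500×. I will photograph a fixed number of fields, keep the slides from drying, and score needles longer than 2 µm as present or absent.
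2. Any batch with needles is an initial failure and stays out of the storage analysis.
3. The rest go, sealed, to room temperature and 40 °C for ten days. Then I repeat the microscopy and measure size, diluting with drug-saturated solution filtered at 0.1 µm.
4. Needles mean rejection, however good the Z-average.
5. I will choose among the clean batches and confirm on independent preparations and in the final vehicle.
6. If none survives, I will try gentler milling and more HPMC.

Given enough passes and failures, I can fit ln[p/(1−p)] = a + bd for each condition, where p is needle probability and d is initial diameter. I would report the midpoint, −a/b, with its uncertainty. A negative b means finer is riskier, although size and milling speed are entangled here.

The evidence for size cut-offs is thin, so I will borrow none, and a ten-day pass is not a shelf life. For now I can write only that mean size changed little and crystal growth was not assessed.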